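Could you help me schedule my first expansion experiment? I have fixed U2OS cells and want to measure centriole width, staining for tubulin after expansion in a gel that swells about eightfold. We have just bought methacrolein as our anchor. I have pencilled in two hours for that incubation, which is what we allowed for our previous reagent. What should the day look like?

Cut those two hours to 7–10 minutes, and set a timer. Longer exposure restricts centriole expansion even though the gel swells well. Expect rings about 15% smaller after 20 minutes and a third smaller after three hours. Stopping at three minutes also reduces their size.

1. Anchor in 0.1% (v/v) methacrolein at 37 °C, separately from gelation.
2. Remove it immediately and give three 5-minute PBS washes.
3. Polymerize for 1 hour at 37 °C in PBS with 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, and 0.15% each of APS and TEMED.
4. Denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8.
5. Wash, expand, stain and re-expand.
6. Measure about 20 end-on rings at a consistent position. Their mean diameter divided by an independent native value for that marker should equal your measured gel factor.

The timing has not been widely tested. If the factors disagree, try 3, 7, 10 and 20 minutes, then adjust denaturation, keeping the closest match.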